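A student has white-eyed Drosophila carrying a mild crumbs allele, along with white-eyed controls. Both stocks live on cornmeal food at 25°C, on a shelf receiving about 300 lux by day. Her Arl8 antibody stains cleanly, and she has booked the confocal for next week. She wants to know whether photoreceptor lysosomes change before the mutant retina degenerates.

**How should she house the adults?** She should give them five days of 12 hours at 2,100–2,500 lux and 12 hours of darkness. This mutant's retina stays intact for ten such days.

**Why not use the shelf?** The mutant's Arl8 enlargement needs light, and even controls form their normal rows reliably only with bright days. Dim housing risks a false negative, although the minimum intensity is unknown.

**Would these settings suit another mutant?** She would need to pilot brightness and duration and check rhabdomeres. Some mutants degenerate despite dark nights, while others show different defects in room light.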